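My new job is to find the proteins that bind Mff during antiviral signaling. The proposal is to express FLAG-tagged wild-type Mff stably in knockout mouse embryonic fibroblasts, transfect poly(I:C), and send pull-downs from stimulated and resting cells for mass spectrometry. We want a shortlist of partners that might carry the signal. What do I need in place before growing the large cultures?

The word "stably" catches my eye. In these fibroblasts, at least one stable wild-type add-back is so heavily phosphorylated at S146 that it cannot restore cytokine induction. If mine behaves that way, I could get an excellent pull-down of bait that isn't supporting the response. Neither a FLAG band nor fragmented mitochondria would warn me.

So I need a functional pilot. I'll transfect the tagged line, empty-vector knockouts and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C), then measure IFN-β mRNA at 8 h over resting wells. I want induction distinctly above the knockout's and moving toward wild type.

If I don't get it, I'll blot phosphorylated and total Mff, remembering that the tag could also be at fault. Stable S146A rescues and would scale easily, but it gives no obvious fission, so its partners might differ. Transient wild-type Mff rescues too, and keeps the site intact.

I'll expand the stable line if it passes. Otherwise I'll use transient tagged wild-type Mff, and book the mass spectrometer once that passes the same pilot.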